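A plant biochemist naturally assumes that the phenylalanine in an extract came from the leaf. Yet mild acidity during extraction converts a precursor, arogenate, into phenylalanine, inflating the reading wherever that precursor is plentiful.

An enzymologist similarly trusts the iron routinely added to an oxygenase assay. It can replace a peroxide product with an isomer, probably by breaking its oxygen–oxygen bond. In both cases, the procedure manufactures part of the finding.

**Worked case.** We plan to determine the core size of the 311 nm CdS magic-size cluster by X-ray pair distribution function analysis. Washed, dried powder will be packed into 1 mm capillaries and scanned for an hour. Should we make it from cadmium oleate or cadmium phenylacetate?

Washing corresponds to the extraction or the added iron, and the cluster to the fragile molecule. Larger particles created along the way would extend the atomic correlations and exaggerate the core size. The chemistry differs, however, and the remedy here lies in the synthesis.

Choose phenylacetate. Oleate-capped clusters can partly convert to quantum dots during purification, for no established reason. Experience varies among laboratories, so confirm that washing and drying add no longer-wavelength absorption, and that sharp correlations end by 10–20 Å. Temperature alone also switches isomers, with 311 nm powder able to become the 322 nm form at 50 °C. Dry under vacuum without heating, keep storage and scanning cool, and recheck absorption afterwards.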